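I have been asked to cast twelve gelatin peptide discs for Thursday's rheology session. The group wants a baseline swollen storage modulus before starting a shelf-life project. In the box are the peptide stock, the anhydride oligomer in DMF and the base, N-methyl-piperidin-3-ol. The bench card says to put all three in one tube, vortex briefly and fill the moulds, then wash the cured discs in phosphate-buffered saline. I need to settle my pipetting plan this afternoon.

A snap verdict that this card will give weak discs would confuse two different bases. That trouble arises when concentrated K₂HPO₄ forms a precipitate with the peptide and cross-linking starts before it dissolves. In that case, I would mix those two until clear before adding oligomer. My base is N-methyl-piperidin-3-ol, for which premixing has no known benefit, and the only phosphate arrives in the wash, after curing. I will follow the card as written, combining the three stocks, vortexing briefly and filling the moulds straight away.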